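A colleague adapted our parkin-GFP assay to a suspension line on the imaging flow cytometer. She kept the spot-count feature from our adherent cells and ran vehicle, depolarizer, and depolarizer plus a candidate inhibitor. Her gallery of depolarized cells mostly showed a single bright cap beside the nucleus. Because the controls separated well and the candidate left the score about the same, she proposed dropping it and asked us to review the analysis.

Keep the candidate until the saved images have been reanalyzed. A cap that loses much of its parkin still registers as one spot, so well-separated controls do not show that counting can detect partial inhibition. Make one mask covering the entire cap and any other puncta, and another covering the remaining cytoplasm. For every cell, export total punctum area and mean punctum intensity divided by mean cytoplasmic intensity. Base the decision on those measures across independent runs. Also report the fraction of cells without puncta, whose area is zero and whose ratio is undefined.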